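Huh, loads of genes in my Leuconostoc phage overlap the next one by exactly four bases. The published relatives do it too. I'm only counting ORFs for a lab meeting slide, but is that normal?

Yes, that's completely normal in phages and their bacterial hosts. The stop codon of one gene overlaps the start codon of the next, in a different reading frame, which lets a ribosome finishing one protein begin the next straight away. This is called translational coupling, and a four-base overlap is usually a good sign that the start was called correctly.

For your slide:

- Count each overlapping gene as its own ORF.
- Use the CDS count from your annotation, since a raw six-frame ORF search adds many spurious ones.
- Label the total "predicted ORFs" and name the gene caller, as tools often differ by a few.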